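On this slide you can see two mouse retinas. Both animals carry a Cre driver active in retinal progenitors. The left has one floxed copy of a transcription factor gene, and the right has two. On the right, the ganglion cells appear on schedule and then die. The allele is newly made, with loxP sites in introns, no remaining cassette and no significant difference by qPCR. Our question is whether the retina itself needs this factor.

Now imagine that the mouse on the right had never inherited Cre. Would its ganglion cells survive? We haven't looked, and the whole conclusion depends on it. That mouse has two altered copies everywhere, including the brain regions its axons must reach. An insertion in an intron can leave a gene almost dead, while qPCR still amplifies a fragment of its RNA. We don't have a good figure for how often, so you check your own line.

You collect Cre-negative homozygotes, wild types and these two genotypes, and count ganglion cells at the same age. You also take younger eyes, before the cells die, and stain one section for RNA and the next for protein, with an antibody that ignores related factors.

Suppose the Cre-negative homozygotes have normal protein and counts. Then you have evidence for a requirement wherever your reporter shows recombination. Suppose they lose some cells. Then deletion explains only the further loss. And if they lack protein and look like this picture? Ganglion cells need the gene, but you haven't discovered where.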